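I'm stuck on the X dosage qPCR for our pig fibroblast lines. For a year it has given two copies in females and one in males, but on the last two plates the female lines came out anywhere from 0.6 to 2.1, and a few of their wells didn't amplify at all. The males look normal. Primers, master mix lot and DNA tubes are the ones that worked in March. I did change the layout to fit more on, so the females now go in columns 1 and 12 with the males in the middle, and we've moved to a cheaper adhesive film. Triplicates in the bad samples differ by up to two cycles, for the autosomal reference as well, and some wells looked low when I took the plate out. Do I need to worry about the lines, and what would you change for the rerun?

Your lines are very probably fine. This looks like evaporation from the edge wells under the new film: volumes are low, the autosomal reference is affected too, and a real change in X copy number wouldn't make triplicates differ by two cycles. The females took the hit because they were in columns 1 and 12. Discard the copy-number calls from both plates.

For the rerun, I'd make these changes:

- Go back to the old film. Press it down with an applicator, particularly around the perimeter, then spin the plate for about a minute.
- Keep samples out of the outer rows and columns, and fill those wells with water. On a 96-well plate that leaves 60 wells, so use two plates if necessary.
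- Intersperse males and females, keeping each sample's X and reference reactions on the same plate. Include a known male, a known female and no-template controls on each.
- Check volumes before and after cycling, and exclude wells that have dropped. Triplicates should agree within about 0.3 cycles.

If you want to confirm the cause without using DNA, fill two plates with your usual volume of dyed water, seal one with each film, and cycle them. Compare the edge wells and weigh each plate before and after. Loss with only the cheap film settles it. If both lose liquid, check the heated lid, the plate's fit and any required compression pad.

If volumes hold but the scatter remains, run one good male DNA in both edge and centre wells. Trouble confined to the edges then points to the instrument or to pipetting at the ends of rows. If only the female DNAs misbehave wherever you put them, mix, spin and requantify those tubes.

I'd only karyotype a line if it repeatedly gave an abnormal value with tight triplicates, fresh DNA and a second autosomal reference.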